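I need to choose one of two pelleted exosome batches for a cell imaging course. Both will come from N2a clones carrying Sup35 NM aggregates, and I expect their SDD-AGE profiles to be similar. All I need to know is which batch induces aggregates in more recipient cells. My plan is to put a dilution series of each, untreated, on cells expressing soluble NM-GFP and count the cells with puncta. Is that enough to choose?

Yes. You are choosing on seeding activity, and your assay measures it directly.

Similar SDD-AGE profiles become a problem when someone uses them to declare two preparations equivalent. NM exosomes that look alike on that gel can differ markedly in small oligomers after glutaraldehyde cross-linking and SDS-PAGE. If you were making a claim about assembly state, you would need that comparison and its controls. Your choice rests on the cell counts, however, and the better seeder remains the better seeder whatever a cross-linked blot shows and whatever the reason for its pattern.

Keep the exosomes unsonicated, so that you test them in the form the class will use. Dilute both batches on the same basis, and add them to replicate wells plated at the same density. Include wells without exosomes to establish the background of puncta. Score all wells after the same interval, preferably blind, and compare the batches at dilutions where the response has not leveled off. Then use the batch that gives the higher fraction of cells with aggregates.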